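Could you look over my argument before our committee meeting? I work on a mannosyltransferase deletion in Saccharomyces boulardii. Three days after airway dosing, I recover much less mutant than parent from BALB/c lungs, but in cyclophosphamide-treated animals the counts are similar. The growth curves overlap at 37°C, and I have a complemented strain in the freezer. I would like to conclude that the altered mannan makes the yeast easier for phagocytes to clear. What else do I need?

You need to know whether the mutant grows at 38°C. Healthy mice approach that every night, and cyclophosphamide can cool them by roughly a degree, so heat sensitivity could produce your whole pattern.

Thaw the complement and test all three strains in broth and as agar spots at 30, 36, 37, 38 and 39°C. Probe filled center and edge wells, aiming for ±0.2°C. Over at least three independent runs, divide mutant growth rate by parent growth rate. Narrow down any fall in half degrees and check that the complement corrects it.

Next, log day and night core temperatures in drug and vehicle mice, starting before dosing. A worse ratio at vehicle temperatures means your rescue may be confounded, however significant the interaction.

In that case, warm treated mice to match controls and compare the parent-minus-mutant gap in mean log10 counts. A gap that reopens supports cooling, while one that stays closed supports immunity or another drug effect. The cooling explanation has little direct evidence behind it, so let this control guide you.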